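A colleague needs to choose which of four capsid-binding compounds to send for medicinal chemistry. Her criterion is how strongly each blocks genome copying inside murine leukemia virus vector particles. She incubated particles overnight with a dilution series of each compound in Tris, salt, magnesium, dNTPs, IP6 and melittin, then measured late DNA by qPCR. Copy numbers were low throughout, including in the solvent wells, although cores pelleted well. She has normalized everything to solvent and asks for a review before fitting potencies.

A ranking from this plate could discard a good inhibitor, because the uninhibited reaction was barely working. Normalizing to solvent hides that weakness and can turn background scatter into apparent differences in potency. The likely cause is the absence of ribonucleotides, which these permeabilized particles need at millimolar levels in addition to dNTPs and IP6.

The good pellets offer no reassurance. GTP, UTP and high IP6 all preserve cores without restoring full synthesis, whereas ATP or CTP alone at 6.7 mM supports it. The reason is unknown. She should repeat the experiment this way.

1. Prepare a 2x mix containing 13.4 mM ATP, 3.5 mM GTP, 1.4 mM UTP and 0.36 mM CTP, using neutralized stocks.
2. Include 50 mM Tris at pH 7.4, 150 mM NaCl, 6.6 mM MgCl₂, 104 µM dATP, 120 µM dCTP, 92 µM dGTP, 160 µM dTTP, 80 µM IP6 and 12.5 µg/mL melittin. The mix works with nucleotides exceeding magnesium, so any magnesium increase needs testing first.
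3. Digest residual plasmid in the particle stock with DNase, then inactivate the enzyme.
4. Assemble 10 µL of mix, 8 µL of particles and 2 µL of compound diluted in water, keeping solvent constant.
5. Hold at 37 °C for 10 hours. Going longer calls for a time course, since early and intermediate products can decline.
6. Column-purify the DNA, quantify early, intermediate and late targets, and verify long products by endpoint PCR.
7. Run controls lacking ribonucleotides, IP6, melittin or dNTPs individually, and another containing AZT triphosphate. All should fall well below the complete reaction. The ribonucleotide dependence is known from just one buffer system, so that control matters especially.

Once the solvent wells clearly exceed background, she can calculate fractional activity as (compound − no-dNTP)/(solvent − no-dNTP) from late copies, fit dose-response curves and rank the half-maximal inhibitory concentrations.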